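Ion-conductance microscopy is meant to measure height with a pipette held just above a surface. The gap varies with surface charge, however, so a weakly charged coating on a strongly charged base appears thicker than it is.

An MRI index called ALPS estimates water movement beside brain vessels. Nerve fibres crossing in the same direction contribute signal and inflate it. In both methods, an unrelated difference gets counted as the target.

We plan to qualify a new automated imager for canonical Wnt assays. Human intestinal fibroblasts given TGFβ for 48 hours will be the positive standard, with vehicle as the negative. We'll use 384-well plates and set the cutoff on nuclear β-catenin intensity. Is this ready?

The cutoff rests on a similarly mixed reading.

| Method | Target | Extra input |
|---|---|---|
| Pipette | Thickness | Charge |
| MRI | Water diffusion beside vessels | Crossing fibres |
| Imager | Nuclear enrichment | Total β-catenin |

We could end up certifying an assay that calls mere accumulation Wnt activity.

TGFβ can elevate β-catenin throughout fibroblasts, including nuclear and "active" protein, without activating Wnt transcription. Make APC knockdown the positive standard, beside non-targeting siRNA. The extra protein can't be masked like crossing fibres, so divide instead: score each cell's nuclear:cytoplasmic ratio after subtracting secondary-only backgrounds. Knockdown raises it, while TGFβ can lower it slightly. Since laboratories report different outcomes, keep some TGFβ wells and check both treatments against AXIN2 expression before fixing a cutoff.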